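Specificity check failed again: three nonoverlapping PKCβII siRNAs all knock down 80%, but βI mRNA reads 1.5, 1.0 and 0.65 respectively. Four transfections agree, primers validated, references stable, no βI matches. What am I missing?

Most likely your check is too strict. An isoform-specific siRNA often reproducibly raises or lowers the other isoforms, in a direction that depends on the duplex and usually by less than the target. Ask instead that βII falls both absolutely and relative to βI. All three pass, with βII/βI at 0.13, 0.20 and 0.31 of control.

The cause is uncertain. Compensation is possible, but a seed can also repress a transcription or splicing regulator without any βI match.

Run your phenotype with all three separately. If it holds whichever way βI moves, that argues strongly for βII loss. Confirm by rescue with siRNA-resistant βII, and blot for βI, as these shifts may not reach the protein.

Also check where your βI amplicon sits. The βI exon lies downstream of the βII exon and can be present in βII transcripts, so primers within it could count those or their cleavage fragments. An assay spanning the junction from the last shared exon into βI avoids that.

If the phenotypes disagree, titrate all three from 0.1 to 10 nM. If βI converges while βII stays down, use that lower dose. For a firmer answer, order C911 versions, with bases 9 to 11 swapped for their complements. These keep the seed but lose most target cleavage, so any effect that persists is off-target. If the shifts vanish, consider a site-dependent effect on RNA processing, since both isoforms come from one pre-mRNA. Replace any duplex whose C911 version reproduces the phenotype, screening two or three new ones with seed-modified chemistry and measuring both isoforms for each.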